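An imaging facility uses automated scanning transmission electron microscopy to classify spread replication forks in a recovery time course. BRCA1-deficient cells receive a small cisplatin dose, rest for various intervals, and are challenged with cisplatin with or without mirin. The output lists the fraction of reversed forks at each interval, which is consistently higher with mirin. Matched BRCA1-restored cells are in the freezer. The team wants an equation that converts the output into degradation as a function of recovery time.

The rest after the first dose gives cells time to increase PRIMPOL repriming, so the chance that a fork reverses may change along the time course.

Let F be the fraction of forks that would appear reversed without degradation, and S the share of those that remain recognizable. In a simple snapshot model, the observed fraction is

R = F × S.

With mirin, it becomes Rm = Fm × Sm. The tempting estimate of loss is 1 − R/Rm. Even granting perfect protection, so that Sm = 1, this gives

1 − R/Rm = 1 − S × (F/Fm).

It equals the true loss, 1 − S, only when Fm = F. However, mirin also suppresses detectable gaps and may divert repriming forks into reversal. If it doubled formation, the equation would report half the reversed forks destroyed even with S = 1. More intervals only add more unknowns, so each factor needs separate evidence.

First, constrain S with fibers at each interval. Apply IdU for 20 minutes and CldU plus cisplatin for 60 minutes, then measure IdU on two-color tracts. Include the challenge alone, which should give roughly 30% shortening that mirin blocks. Shortening indicates degradation but is not numerically equal to 1 − S.

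Second, follow F in restored cells without mirin, where S is near one and R approximates F. Compare each interval with the challenge alone. These cells adapt more weakly, so replicate well and use the trend without substituting their values into the mutant equation.

Third, measure the competing route. Count internal daughter-arm gaps, excluding junction gaps, and verify them by S1 shortening of fibers. PRIMPOL depletion should restore degradation in adapted mutants, while overexpression in restored cells should raise gaps and lower R.

Intervals where mirin rescues both short tracts and reversal support low S. Intact tracts, more gaps and falling reversal in restored cells support low F. Fibers miss short resection, however, and diversion by mirin remains a hypothesis drawn from few lines.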